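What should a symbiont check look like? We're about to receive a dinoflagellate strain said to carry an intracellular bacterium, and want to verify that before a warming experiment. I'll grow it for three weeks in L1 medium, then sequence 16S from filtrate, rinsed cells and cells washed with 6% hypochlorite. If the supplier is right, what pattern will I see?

Best answer. Your check relies on being inside meaning being retained. Whenever a harsh wash defines "inside", that link can break, because the wash may act beyond the boundary, or the resident may have most of its numbers outside it.

So don't count on the bacterium dominating your bleached sample. A real endosymbiont can shrink from around a third of reads to under 5%, possibly from DNA damage within the alga, possibly from losing an extracellular stage. You might reject a perfectly good strain.

Look for enrichment in rinsed cells over filtrate, which supports close association. If bleach then depletes it, note both percentages and log the location as unresolved, because a surface bacterium would do the same. To verify the supplier's claim, use taxon-specific FISH with an antisense control and confocal stacks. Search plenty of cells, as most may be empty and the others may hold just one or two bacteria.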